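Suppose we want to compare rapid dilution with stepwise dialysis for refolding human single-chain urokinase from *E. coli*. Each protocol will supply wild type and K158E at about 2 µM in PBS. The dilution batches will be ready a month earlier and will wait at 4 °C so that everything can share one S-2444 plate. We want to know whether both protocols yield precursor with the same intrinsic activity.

Ordinarily one divides rate by protein concentration, but here that confuses protocol with age. Uninhibited wild type gains about tenfold over a refrigerated month, while K158E's measured activity rises slightly.

Why do they rise? In wild type, two-chain urokinase activates more precursor. It possibly cuts the mutated site too, although foreign protease or day-to-day assay variation could also explain K158E's change. Our handling does not depend on which explanation holds.

Let f be the two-chain fraction, a its specific activity, and z the precursor's. The measured specific activity is

v = (1 − f)z + fa = z + f(a − z).

Since a greatly exceeds z, a tiny f can dominate. To restrain its growth, store every batch, mutants included, with 10 mM benzamidine.

The equation assumes uninhibited enzyme, so remove the benzamidine by size exclusion and immediately assay 100 nM protein with 50 µM S-2444 at pH 7.4 and 37 °C.

Both forms have practically the same mass, so the column leaves f unchanged, and we can conclude only that z ≤ v. Tabulate each protocol's result as that upper bound.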